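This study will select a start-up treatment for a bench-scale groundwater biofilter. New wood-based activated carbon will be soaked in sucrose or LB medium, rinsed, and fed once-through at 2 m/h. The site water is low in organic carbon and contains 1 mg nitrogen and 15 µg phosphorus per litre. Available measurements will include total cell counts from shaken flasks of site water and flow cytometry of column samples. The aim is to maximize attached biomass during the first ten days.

Selection will rest on column counts alone. Mineral shortage can suppress growth on sucrose in flasks and put LB first, whereas once-through groundwater columns can give about five times more biofilm with sucrose. Whether that advantage extends to this carbon, water and flow is unknown, and it will be tested directly instead of being predicted from nutrient supply.

Replicate columns will run at 2 m/h in four groups: unloaded, LB, sucrose, and sucrose with trace nitrogen and phosphorus. Top-layer carbon and effluent will be sampled on days four and eight. For attached counts, 1 g of wet carbon will be sonicated in 10 mL water for 30 seconds, and the released cells stained with SYBR Green I and counted by flow cytometry.

The primary outcome will be attached cells per dry gram on day eight, near the expected temporary peak, with each column treated as one replicate. Effluent counts will describe shedding.

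We will adopt sucrose if it leads unaided, supplemented sucrose if it leads only with nutrients, and LB if both sucrose groups fall behind it.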